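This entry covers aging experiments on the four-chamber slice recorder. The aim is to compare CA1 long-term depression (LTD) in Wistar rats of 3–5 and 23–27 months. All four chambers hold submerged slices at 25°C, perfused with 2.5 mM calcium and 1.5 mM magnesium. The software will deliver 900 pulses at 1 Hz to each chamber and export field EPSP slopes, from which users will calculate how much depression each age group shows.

1. Enter the dissection time for each rat before loading any chamber. This is time zero for all its slices. LTD in this preparation depends on hours since slicing, which a timer started at loading will not capture. Two rats dissected on one morning need two clocks.

2. Do not launch all four chambers after the customary hour or two of recovery. LTD is absent at 1–3 hours, so four healthy slices can give four flat results.

3. Schedule a first run with trains starting at 3–5 hours. This is when aged slices show about half the adult LTD or less. Load early enough to obtain a stable baseline.

4. Schedule a second run, using fresh slices from the same rats, with trains starting at 5–7 hours. Both ages now give robust LTD, and the gap largely closes. Either run alone would give an incomplete account of aging, however well it was matched.

5. Use the same target times for both ages, for example 3.5 and 6 hours. If two rats share the recorder, stagger their trains by the interval between their dissections, and alternate which age is dissected first. Be just as strict in the second run, because Wistar LTD may still be climbing then and a later group could gain an advantage.

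6. Save the actual train start for every chamber. If an unstable baseline causes a delay, classify that slice by its real time and adjust later sessions to restore the balance between ages.

7. Calculate LTD as 100 × (1 − final slope/baseline slope), using the same interval after the train throughout. Average slices within each rat and window, since parallel chambers do not supply extra animals.

8. Keep the runs apart in the export, because combining them hides the early deficit. Report the age comparison for each window on its own, together with the start times.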